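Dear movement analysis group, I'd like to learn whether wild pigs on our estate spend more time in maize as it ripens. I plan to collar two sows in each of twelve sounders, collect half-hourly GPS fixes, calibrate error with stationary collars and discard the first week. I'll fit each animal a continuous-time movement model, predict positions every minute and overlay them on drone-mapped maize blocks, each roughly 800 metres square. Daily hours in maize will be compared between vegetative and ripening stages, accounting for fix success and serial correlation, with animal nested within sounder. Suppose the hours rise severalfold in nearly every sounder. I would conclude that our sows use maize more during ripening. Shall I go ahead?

My first question is whether predicting positions every minute claims more than half-hourly fixes can deliver. The model cannot recover a brief raid between fixes, and it may draw a path across a corner that the sow walked around. That would matter for narrow strips, but these blocks are roughly 800 metres across. A sow feeding or resting in one for hours should leave several fixes inside, with uncertainty mainly around entry and exit. I find it hard to see that producing a severalfold rise in nearly every sounder.

The canopy also changes between stages. Tall maize could reduce fix success and accuracy, but losing fixes in the crop would tend to hide an increase, and fix success is accounted for. Location errors of roughly tens of metres could misplace a sow bedded beside a boundary, yet they are small relative to the blocks, and the stationary collars will show their size.

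Sows in one sounder travel together, so I see closer to twelve independent units than twenty-four. Nesting handles that, while discarding the first week limits the risk that capture disturbance depresses early maize use.

Finally, I wonder about everything else that changes as maize ripens. Cover thickens, piglets become more mobile and other crops are harvested. Any of these could draw sows into maize, which would undermine a claim that ripe grain causes the shift or that the hours are spent feeding. The proposed conclusion, however, says only that these sows use maize more during that stage, and it holds whichever explanation applies.

I would go ahead as planned. If the rise is as large and consistent as described, I am confident that the risk of it being a tracking or modelling artefact is low.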